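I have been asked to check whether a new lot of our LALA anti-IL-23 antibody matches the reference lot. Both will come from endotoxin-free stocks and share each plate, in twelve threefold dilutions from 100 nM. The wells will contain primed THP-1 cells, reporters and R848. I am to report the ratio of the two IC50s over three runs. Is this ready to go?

The obvious fear is that endotoxin in one lot could stimulate the producers, but both stocks are free of it.

What makes me pause is that the target will be released right next to the cells that detect it. Intercepting a continuing supply is probably harder than binding a premixed dose. Wild-type IgG1 seems to make up the difference by attaching to CD64, and so keeps roughly its soluble-assay IC50. LALA cannot, and needs about ten times as much.

That may well happen on my plates. To mislead me, though, it would have to affect one side of my comparison more than the other. These are lots of the same molecule, with the same Fc, in the same assay. If they are equivalent, they will shift together and their ratio will stay near one. No soluble-assay value enters the calculation.

I will run the plan as written and report the ratio.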